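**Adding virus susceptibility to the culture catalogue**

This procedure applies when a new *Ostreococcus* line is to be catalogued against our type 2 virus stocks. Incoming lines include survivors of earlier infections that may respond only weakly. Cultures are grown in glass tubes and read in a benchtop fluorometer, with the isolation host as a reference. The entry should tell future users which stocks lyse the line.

1. Test every line in both tubes and soft agarose. Weakly susceptible *O. tauri* can clear on plates without lysing in liquid, and liquid alone can miss up to about half of those hosts' plate positives. The cause is unknown.
2. Keep lysates, starters, light and temperature the same, so that the results are comparable.
3. Inoculate triplicate tubes at 10^6 cells and 10^7 virus particles per ml. Follow them against uninfected controls for 15 days, because lysis can be slow or followed by regrowth.
4. Embed cells in medium with 0.15% agarose, spot 3 µl of lysate in duplicate, and score at 7 days. Do this even if the reference agrees in both formats, since weaker hosts may not.
5. Repeat conflicting pairs both ways with tenfold dilutions and virus-free filtrate. Discrete plaques indicate propagation, whereas clearing confined to concentrated spots leaves infection unconfirmed.
6. Enter the two results separately with their doses. A negative applies only to its own test, so record it as "no lysis detected".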